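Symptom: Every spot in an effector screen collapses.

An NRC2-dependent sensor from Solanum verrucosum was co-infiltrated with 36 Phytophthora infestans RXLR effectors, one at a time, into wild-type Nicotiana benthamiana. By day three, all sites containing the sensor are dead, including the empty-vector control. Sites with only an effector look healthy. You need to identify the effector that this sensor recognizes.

Switch to nrc2/3/4 plants and co-deliver the sensor, one effector and a tested S. verrucosum NRC. Foreign sensors can trigger the resident helpers without an effector. Reducing promoter strength may fail, and supplementing wild type leaves those helpers present.

First verify that the sensor alone spares the knockout. Then try donor NRC2, accepting it only if it causes no death alone or with your sensor and does support a known compatible pair. Some donor helpers also misfire, so keep a sensor-plus-helper control on each leaf, and count hits only when it stays green.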